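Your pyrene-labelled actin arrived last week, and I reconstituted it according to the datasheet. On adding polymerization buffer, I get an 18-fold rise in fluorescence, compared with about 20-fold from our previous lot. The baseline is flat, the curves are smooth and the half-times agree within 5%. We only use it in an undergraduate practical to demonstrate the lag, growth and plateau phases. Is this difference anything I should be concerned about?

No, that difference is nothing to worry about. An 18-fold rise is a strong signal, and the flat baseline, smooth curves and matching half-times show that the new lot is assembling just as the old one did.

The fold increase varies a little between lots with the degree of labelling and the background fluorescence. It is also very sensitive to the small starting value: a baseline only about 11% higher turns 20-fold into 18-fold with the same plateau. Your students will see the lag, growth and plateau just as clearly, so use your existing protocol. If the handout quotes 20-fold, you could change it to "roughly 15 to 20-fold" so that nobody thinks their experiment has failed.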